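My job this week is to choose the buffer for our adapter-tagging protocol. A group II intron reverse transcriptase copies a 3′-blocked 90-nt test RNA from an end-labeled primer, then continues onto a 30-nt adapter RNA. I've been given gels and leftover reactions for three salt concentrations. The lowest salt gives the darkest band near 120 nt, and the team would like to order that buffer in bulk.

The purchase depends on which buffer puts adapter on the most completed cDNAs, and darkness at 120 nt can't establish that. The enzyme can jump into another test RNA, internally or at its blocked end, and free primer may initiate at template ends. If salt changes those reactions, my apparent winner could be making more untagged product.

Before ranking, I'll excise all the longer regions for each buffer and sequence them without using the adapter for amplification. About 100 independent reads per region give fractions within roughly ten points, so a close contest needs more.

Each buffer's score is 100 × Σ(I × a) / [U + Σ(I × c)]. Here U is completed, unswitched signal including non-templated additions, I is regional intensity, c is the fraction of reads beginning with a properly primed, full test-RNA copy, and a is the fraction of all reads where that copy continues into adapter.

The score is unvalidated, amplification can bias it, and no typical error size is known. I'll check a no-adapter lane for every buffer at 120 and 180 nt before recommending one.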